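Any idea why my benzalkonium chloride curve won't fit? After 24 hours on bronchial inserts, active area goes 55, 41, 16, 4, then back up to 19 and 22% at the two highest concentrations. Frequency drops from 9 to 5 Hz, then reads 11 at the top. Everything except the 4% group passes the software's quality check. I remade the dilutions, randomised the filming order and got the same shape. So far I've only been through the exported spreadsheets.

Most likely the tissue is largely dead at your top two concentrations. Benzalkonium chloride is a surfactant that lyses and detaches cells, so real recovery is very unlikely. Active area and frequency come from the same pixel fluctuations, so both can mislead while passing the quality check.

Establish survival first, with resazurin on the filmed inserts backed by resistance, histology or LDH, though the surfactant can interfere with LDH assays. Low resistance alone doesn't prove death.

To trace the signal, open those videos beside a vehicle clip and one from the 4% group, play them slowly, and overlay the activity map if you can.

1. Loose cells and debris are the likeliest source. Look for rounded cells, bare membrane and fragments jiggling or drifting where the map shows activity. Rinse gently with warm buffered saline, remove the liquid and refilm at the cell layer. If the signal collapses, use that rinse for every group next time, with a fixed wait before filming.

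2. Vibration or lamp flicker can take over once real beating disappears, especially if a leaky layer has let medium onto the surface. The giveaway is a narrow peak near 11 Hz in every field, including bare areas. Film a wet, cell-free insert with the same settings. If the peak persists, isolate fans and pumps or change the light source.

3. Automatic gain or thresholding may be promoting noise in nearly motionless fields. This gives scattered active pixels with no visible movement. Lock the gain and use one amplitude threshold, set above the signal from a fixed insert, to reanalyse everything.

Report destroyed inserts as cytotoxic and omit them from both fits however their videos look, applying the same rule to every insert and keeping the original values on file. No cutoff is validated, so start at 50% of vehicle viability and see whether 30 or 70% changes the result. Keep the 4% group if it survived, using frequency only where beating is visible. Refit active area with the bottom constrained to zero, or report the highest no-effect and lowest effect concentrations if too few remain.

If the inserts are gone, fit the descending portion provisionally, explain the exclusion and confirm with a small run that includes viability. Assuming 55% is your vehicle, the halfway point is already bracketed by the concentrations giving 41 and 16%.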